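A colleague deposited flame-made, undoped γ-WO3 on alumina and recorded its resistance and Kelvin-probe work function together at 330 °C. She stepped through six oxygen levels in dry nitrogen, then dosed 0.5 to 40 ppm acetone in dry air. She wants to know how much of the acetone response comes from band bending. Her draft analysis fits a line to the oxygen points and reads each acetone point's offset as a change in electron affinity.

That line needs testing first. On this material, resistance and work function can be non-monotonically related as oxygen increases, possibly because molecularly adsorbed oxygen changes surface dipoles. Offsets from a forced fit would then be artifacts. Evidence is limited, so she should check that R and φ both rise reversibly with oxygen and that ln R is linear in φ. Otherwise, she should report those points unfitted. Her acetone series may still follow ln(R/R_air) = Δφ/(mkT), making its own slope the better guide. An m near one is consistent with depletion-controlled transport, without proving constant affinity.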